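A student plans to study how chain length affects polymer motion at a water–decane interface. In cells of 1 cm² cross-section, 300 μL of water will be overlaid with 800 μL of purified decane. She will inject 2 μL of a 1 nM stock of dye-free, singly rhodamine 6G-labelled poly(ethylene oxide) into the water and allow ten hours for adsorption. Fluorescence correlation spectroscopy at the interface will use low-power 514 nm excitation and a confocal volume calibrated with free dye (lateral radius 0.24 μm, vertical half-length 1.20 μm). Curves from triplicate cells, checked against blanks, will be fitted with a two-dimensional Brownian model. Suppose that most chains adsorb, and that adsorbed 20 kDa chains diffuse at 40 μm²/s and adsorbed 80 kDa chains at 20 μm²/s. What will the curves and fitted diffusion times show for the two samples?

Both samples should give a single smooth decay that fits the two-dimensional model, with diffusion times of about 0.36 ms for the 20 kDa chains and 0.72 ms for the 80 kDa chains. The longer chains' curve will have the same shape, shifted twofold towards longer lag times.

For motion in a plane, G(τ) = (1/N)/(1 + τ/τD), where τD = w²/4D. With w = 0.24 μm, w² is 0.0576 μm², and dividing by 160 or 80 μm²/s gives those times. The vertical dimension does not enter.

The detection volume does reach into the water, so could dissolved chains distort the curves? They would need to be comparable in number to the adsorbed chains in view. The injection supplies 2 fmol, or about 1.2 × 10⁹ chains. If most adsorb over 1 cm², there are up to 12 per μm², or roughly two in the 0.18 μm² observation area. Even with every chain left in the water, the concentration would be only about 7 pM, placing roughly 0.001 chains in the aqueous half of the volume, about 0.2 fL. PEO is essentially insoluble in decane. The bulk contribution is therefore negligible, and no three-dimensional component is needed.

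Both amplitudes should be roughly 0.5, given similar adsorption and low background. The doubling of diffusion time for a fourfold increase in chain length corresponds to D scaling as M^(−1/2) between these two samples.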